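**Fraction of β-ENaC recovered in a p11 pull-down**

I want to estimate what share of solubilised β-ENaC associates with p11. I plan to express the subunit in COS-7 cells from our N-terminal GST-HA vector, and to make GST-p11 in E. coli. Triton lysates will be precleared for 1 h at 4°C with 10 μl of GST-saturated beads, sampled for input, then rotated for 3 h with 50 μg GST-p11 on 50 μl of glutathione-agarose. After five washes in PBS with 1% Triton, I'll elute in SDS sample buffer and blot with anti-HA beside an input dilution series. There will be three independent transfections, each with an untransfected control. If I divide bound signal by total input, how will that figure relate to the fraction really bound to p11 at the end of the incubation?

Let's draw every route by which the HA signal can reach the beads. The intended one runs from glutathione through GST-p11 to β-ENaC. But our β-ENaC carries its own GST, so it can bind glutathione directly, without p11.

Is there room for it? Glutathione-agarose holds roughly 5 to 10 μg of GST per microlitre, so 50 μl holds about 250 to 500 μg. Our 50 μg of bait leaves most of that capacity free, far more than we need to capture the transfected protein. Three hours is ample, and Triton washes will leave it bound.

The preclear won't rescue us, because those few beads are already saturated with GST and should remove little of the fusion. We also sample input afterwards. The untransfected control has no HA-tagged protein, so it will look clean whichever route operates.

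Pulling the other way, real p11 complexes can dissociate during five washes. That loss could be substantial for a weak interaction, but we have no reason to expect it to balance direct capture, which survives washing well.

So bound over input will most likely overestimate the p11-bound fraction, perhaps greatly, and could be high even with no interaction at all. It mainly measures recovery of a GST fusion on glutathione beads. We should reclone β-ENaC with HA alone and run beads carrying matched GST beside GST-p11. The background-subtracted recovery would then be a lower estimate of the fraction bound at that bait concentration, because of washing losses.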